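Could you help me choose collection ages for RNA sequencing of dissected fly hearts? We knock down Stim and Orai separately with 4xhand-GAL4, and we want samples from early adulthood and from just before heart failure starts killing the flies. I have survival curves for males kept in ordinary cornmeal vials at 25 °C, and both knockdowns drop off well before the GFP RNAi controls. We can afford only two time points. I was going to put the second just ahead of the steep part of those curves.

Hold off on booking the sequencing, because that drop may not mark heart failure. With 4xhand-GAL4, both knockdowns also injure the wings. The likely reason is that hand is active in wing hearts, and flies with ragged wings may become stuck and die early. GFP RNAi flies face no such problem. The apparent loss of life can be some two and a half times the loss without wings, so you could sample weeks too soon.

First, build new curves from wingless flies. Collect on each day of emergence and date ages individually by collection, allowing for knockdowns to emerge about a day later. Sort by sex and write down wing condition for each genotype. Include damaged flies, or you may enrich for weak RNAi. Before that day ends, remove both wings from knockdowns and controls alike. Cut close to the hinge with spring scissors under short, matched CO₂ exposure, leaving the thorax, legs and halteres untouched.

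Allow recovery, then keep groups of ten or fewer at 25 °C. Provide fresh food and record dead and stuck flies every third day. Plan on a minimum of three independent cohorts, each with around 30 males per genotype, and expand if they are inconsistent. Within each cohort, subtract the knockdown Kaplan–Meier median from the control median.

Second, check what those curves represent. Follow winged siblings at the same time, and take the amount by which their deficit exceeds the wingless one as the wing share. You need your own estimate because the size I quoted is thinly supported and the mechanism has not been shown directly. Run both hairpins with tinC-GAL4 too, since it does not damage wings, and compare contractility between drivers. If flies with better hearts still die sooner after clipping, suspect another tissue.

Third, if the drivers broadly agree, place your late sample just before the wingless knockdown curves fall. Clip all flies destined for sequencing on eclosion day as well, so that the timing applies to them.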